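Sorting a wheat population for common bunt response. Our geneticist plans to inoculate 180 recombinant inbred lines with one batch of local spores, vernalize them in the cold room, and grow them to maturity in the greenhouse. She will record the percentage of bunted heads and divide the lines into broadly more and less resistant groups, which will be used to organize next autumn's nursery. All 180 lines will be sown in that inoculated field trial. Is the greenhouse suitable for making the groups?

A hasty report that labeled these groups "resistant in the field" and "ineffective in the field" would claim too much. After long, constant cold and greenhouse growth, some bunt genes exceed a 10% cutoff that they meet outdoors against the same inoculum. That matters when an indoor threshold decides which genes are thrown away. Here every line goes to the field, and only a rough order is wanted. Indoor and field scores correlate well enough for that, so use the ordinary procedure.

1. Coat all seed from the same spore batch at the same rate. Uneven inoculation would otherwise look like a difference between lines.

2. Include a susceptible cultivar and a highly resistant one. Heavy disease in the first shows that infection succeeded, and the second marks the low end of the scale.

3. Sow similar numbers of plants per line, vernalize them together, and randomize their bench positions. This keeps precision comparable and stops warm or shaded spots from consistently favoring one set of lines.

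4. At maturity, count a head as diseased if it contains any bunted spikelet. Partly bunted heads are easily overlooked, so inspect each along its whole length.

5. Calculate 100 × diseased heads ÷ total heads for each line. Using a percentage allows for lines that produce different numbers of heads.

6. Rank the lines and split them at the median, recording the groups as more and less resistant in the greenhouse. Lines near the middle can change sides outdoors, which costs nothing when both groups are planted.

7. Send seed of every line to the nursery, as planned. Resistance that shows poorly indoors will then still have its chance to appear.

No preliminary field comparison is needed for this purpose. Book the greenhouse and make the two groups from its scores.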